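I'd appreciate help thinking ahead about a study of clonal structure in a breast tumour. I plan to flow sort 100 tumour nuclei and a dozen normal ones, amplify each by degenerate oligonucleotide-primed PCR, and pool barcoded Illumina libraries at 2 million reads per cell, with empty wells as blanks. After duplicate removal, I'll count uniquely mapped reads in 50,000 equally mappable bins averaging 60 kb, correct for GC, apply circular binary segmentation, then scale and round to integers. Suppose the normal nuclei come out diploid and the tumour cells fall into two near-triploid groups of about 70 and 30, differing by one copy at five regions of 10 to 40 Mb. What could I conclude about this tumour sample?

Let's start with how much signal we have. Two million reads over 50,000 bins gives 40 per bin, or perhaps 20 to 30 after filtering. A 10 Mb region covers about 170 bins, so we collect several thousand reads there. One copy on a triploid background changes that count by a third, against counting noise of roughly 2%.

Could uneven amplification invent the difference? Even if it triples our noise, the step remains clear. To create two groups, it would have to shift the same five long regions together, by whole-copy amounts, in 30 cells, while sparing the normal nuclei. Random amplification noise won't do that, and GC correction addresses the main systematic bias.

Next we have scaling, because read counts only give relative copy number. Could we have picked the wrong multiplier? Segments at two, three and four copies constrain it well, although an exact doubling would look the same. The DNA content from sorting can resolve that. In any case, rescaling moves the whole profile and cannot create five local differences.

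Finally, could the smaller group be replicating cells or doublets? Replication produces widespread, variable changes, and an accompanying normal nucleus would pull all the aberrations towards the baseline. Neither fits 30 cells with matching discrete differences on an otherwise shared profile.

So we can conclude that the sampled tumour contains two major near-triploid subclones, distinguished by those five copy-number changes, with shared aberrant breakpoints supporting common ancestry. They make up about 70% and 30% of the sorted tumour nuclei, give or take roughly nine percentage points. That describes this piece of tissue and this sorting gate. Rare clones could be missed, and the proportions alone don't tell us which subclone arose first or grows faster.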